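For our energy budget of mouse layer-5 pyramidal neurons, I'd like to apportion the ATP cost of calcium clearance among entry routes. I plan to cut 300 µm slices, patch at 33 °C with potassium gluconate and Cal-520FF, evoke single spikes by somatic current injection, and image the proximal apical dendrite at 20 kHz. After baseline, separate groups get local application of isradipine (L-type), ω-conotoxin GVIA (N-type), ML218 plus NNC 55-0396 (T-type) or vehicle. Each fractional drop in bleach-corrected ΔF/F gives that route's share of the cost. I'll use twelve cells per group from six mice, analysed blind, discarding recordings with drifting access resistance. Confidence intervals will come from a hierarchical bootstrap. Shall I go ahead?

Turning fluorescence into ATP shares requires the signal to track calcium entry proportionally. Cal-520FF has low affinity, so saturation by one spike is unlikely, and the vehicle group and bleach correction should cover rundown and application artefacts. Clearance pathways differ in ATP cost, but calcium from these channels largely joins a common pool, so I can accept that approximation.

The harder assumption is that blocking one route leaves the others carrying what they did at baseline. In these dendrites, calcium entry activates potassium channels, and N-type channels in particular can be closely coupled to BK channels that help repolarise the spike. Conotoxin could therefore broaden the backpropagating spike and let more calcium through the remaining routes. The signal might barely fall, or even rise, giving a zero or negative cost to a route that really admits calcium. Conversely, removing an inward current could shrink the dendritic spike and exaggerate that route's share. Findings on whether blockers reshape the spike in these ways vary from lab to lab.

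Vehicle cannot correct this, because the waveform changes only with the blocker. A stable somatic spike wouldn't exclude a local dendritic change, and forcing the shares to total one would hide it. Imperfect drug selectivity and untested P/Q- and R-type channels also limit the budget, but even a complete set of perfect blockers would leave this problem.

I'm fairly sure the drops risk misallocating the cost, though I can't say by how much. Before the full series, I would add one pilot using voltage imaging at the same dendritic site, before and after each blocker. Where the spike waveform holds, the drop can serve as an approximate share. Where it changes, report the drop only as the net effect of blockade, since a share would then need a channel model constrained by both the voltage and calcium traces.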